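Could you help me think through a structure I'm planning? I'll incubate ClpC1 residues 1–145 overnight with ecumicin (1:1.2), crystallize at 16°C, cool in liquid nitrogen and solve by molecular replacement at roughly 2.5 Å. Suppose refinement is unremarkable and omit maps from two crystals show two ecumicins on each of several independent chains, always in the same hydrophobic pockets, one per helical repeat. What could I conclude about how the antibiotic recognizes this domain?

Omit maps at 2.5 Å should place a peptide as large as ecumicin convincingly. The main question is whether crystallization could have created one of the sites. For that, you would expect the extra ligand to depend on a lattice contact and to vary between chains with different neighbours. Instead, several independent chains hold both ligands in the same pockets, and those pockets follow the domain's own twofold repeat, so a packing accident is unlikely. Your 1:1.2 mixture is no contradiction either. It supplies enough ecumicin to load up to 60% of the protein twice, and crystals can grow from that fraction.

You could therefore conclude that the ClpC1 N-terminal domain has two ecumicin sites, one per helical repeat, and forms a 1:2 complex. Recognition uses a related hydrophobic pocket in each half, and the model will identify the contacting residues and likely hydrogen bonds. Affinities and cooperativity are matters for solution measurements, but the structural answer is that two ecumicins recognize one domain by exploiting its internal repeat.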